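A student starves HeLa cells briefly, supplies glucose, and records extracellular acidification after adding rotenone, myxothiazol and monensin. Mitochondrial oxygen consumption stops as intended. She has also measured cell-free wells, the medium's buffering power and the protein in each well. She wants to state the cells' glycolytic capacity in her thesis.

1. Why is the usual conversion of all remaining acid into ATP risky?

Even sugar-free cells can acidify after these drugs, and neither blanks nor respiratory corrections remove that signal.

2. What should she add?

She needs identically treated glutamine-only and pyruvate-only wells. Their apparent capacity, B, might be around a sixth of the glucose value, G, although evidence is sparse.

3. How should she use them?

She should report G, B and B/G, then retest her conclusions with G − B. This shows the possible overstatement, but assumes an equal background with glucose.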